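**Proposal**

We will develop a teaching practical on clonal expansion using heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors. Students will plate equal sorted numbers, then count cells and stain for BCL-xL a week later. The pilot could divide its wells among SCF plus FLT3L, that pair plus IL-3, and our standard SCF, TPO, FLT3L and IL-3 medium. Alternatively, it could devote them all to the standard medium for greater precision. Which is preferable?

**Review**

The second design stakes the whole comparison on an inherited recipe. When competitors have different requirements, the winner may just be the one that the recipe was developed for. Screens of RNA polymerases have this weakness: the customary alkaline buffer suits the reference enzyme and undersells those that work best in mild acid.

With your standard medium, students could watch wild type win and conclude that the mutation simply impairs growth. Yet the effect can reverse with the cytokines. Mutants that yield fewer cells with IL-3 can die less and cycle more than wild type in SCF plus FLT3L.

I recommend the first design, particularly as experience elsewhere is mixed. Confirm the direction in independent differentiations, calculating the ratio of viable mutant to wild-type cells for each medium. Replace the BCL-xL stain with Annexin V/7-AAD, retaining dying cells, because a protective protein in survivors cannot tell students how many cells were lost.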